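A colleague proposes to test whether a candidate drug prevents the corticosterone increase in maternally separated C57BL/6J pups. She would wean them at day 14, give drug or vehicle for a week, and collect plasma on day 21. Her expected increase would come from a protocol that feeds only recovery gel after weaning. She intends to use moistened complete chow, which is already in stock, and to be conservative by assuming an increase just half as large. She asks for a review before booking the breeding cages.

Settle the diet and redo the calculation before booking any cages. As written, the experiment will probably give the drug nothing to prevent. In these mice, recovery gel alone reduces weight and elevates day 21 corticosterone, whereas moistened chow leaves both close to dam-reared values. Halving the gel effect does not make the plan conservative, since the difference on chow may be near zero. An effective drug could then appear useless.

The revision should proceed in this order.

First, decide what the drug is meant to act on. If the question concerns well-grown pups, keep the chow, estimate the difference on chow, and be prepared to choose another outcome. If the question requires elevated corticosterone, feed reformulated DietGel Recovery alone from day 14.

Second, specify the ration for a gel study. One cup serves up to four pups, and larger litters get two, with replacement every two to three days. Underweight pups are expected, so the humane endpoints must account for them.

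Third, give the drug and vehicle groups identical food, and retain dam-reared controls to show the size of the rise. Any claim that the drug counters separation itself also needs unseparated pups weaned early onto that food, because separation's contribution has not been established.

Fourth, estimate the standard deviation of litter means on the chosen diet, and set the drug-versus-vehicle difference to be detected in light of the rise on that diet. With whole litters assigned to treatments, about 16 × (SD/difference)² litters per group gives 80% power at two-sided α = 0.05.

Fifth, record the product, formulation, amount, feeding window and chow access, and hold them constant across cohorts.

Because her stated aim is to prevent an increase, she should switch to gel, recalculate the litters, and present the study as a test of the drug against a diet-dependent corticosterone rise.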